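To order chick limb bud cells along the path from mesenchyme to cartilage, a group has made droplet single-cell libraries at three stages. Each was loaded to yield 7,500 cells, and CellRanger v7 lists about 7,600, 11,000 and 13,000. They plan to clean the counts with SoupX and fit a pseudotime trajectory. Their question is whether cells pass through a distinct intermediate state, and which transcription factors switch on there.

Limit the calls in the two larger libraries with `--force-cells` before running SoupX, once a histogram of log UMIs confirms a separate low peak. The reason lies in how droplets fill.

Every droplet captures some free RNA, and only some also capture a cell. Take marker genes that account for a proportion p of the free RNA. In a cluster that does not express them, with U total UMIs and contamination c, we expect M = c × U × p marker counts. SoupX roughly inverts this:

c = M / (U × p)

Now let empty droplets supply a share w of that cluster's UMIs. Their contents are entirely ambient, so:

apparent contamination = (1 − w) × c + w

Empties tend to cluster together, making w, and thus the apparent contamination, nearly one. This is probably why surplus calls can raise a library's estimate severalfold. Correction then strips scarce transcription factor counts from good cells. Moreover, ambient RNA is a blend of cell types, so the empties can sit between mesenchyme and cartilage and imitate an intermediate.

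The remedy follows from their low counts. Ranked by UMIs, roughly the first 7,500 barcodes should be cells. Allowing 20% for uncertainty gives `--force-cells=9000`. A cap that clears all the good cells must admit some poor barcodes, so replot and increase it if the low peak has vanished.

The minimum between the peaks then marks each library's threshold. Cluster provisionally and delete barcodes below it, except groups with unique markers, which may be real RNA-poor cells. Recluster, pass the retained counts, clusters and complete raw matrix to SoupX, and run `autoEstCont`.

The argument assumes trustworthy loading counts, and direct evidence is sparse. Verify that adjacent caps give similar values, and reexamine the calls if these lie far above 10%. Then run `adjustCounts` and fit the trajectory.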